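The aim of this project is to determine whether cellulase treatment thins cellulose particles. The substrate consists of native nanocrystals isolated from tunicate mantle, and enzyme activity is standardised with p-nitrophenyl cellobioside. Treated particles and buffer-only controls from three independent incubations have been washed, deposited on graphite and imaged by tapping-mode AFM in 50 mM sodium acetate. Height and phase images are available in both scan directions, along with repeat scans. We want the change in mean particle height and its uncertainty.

The graphite images will be analysed as collected. Graphite is a concern for enzymatically synthesised p-nitrophenyl cello-oligomer sheets, which tend to appear on it as soft, round, poorly tracked features of believable height. Such sheets should be measured on mica. Our particles are native tunicate nanocrystals, for which graphite is a suitable support, and the p-nitrophenyl compound is only a soluble assay reagent. We therefore need no change of support.

1. We will code the file names so that the analyst does not know which samples received enzyme.
2. We will level each height image using bare graphite, masking particles so that they do not bias the baseline. Regions crossing graphite steps will be excluded.
3. We will compare trace with retrace and inspect the repeat scans. Particles that move or are poorly tracked will be excluded, and exclusions will be counted for each sample.
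4. We will select every isolated rod that passes these checks. Bundles and crossings will be omitted because their heights represent more than one crystal.
5. We will take five evenly spaced profiles across each rod, subtract the local baseline from each peak, and average them to give one height per particle. Apparent width will not be used to judge thinning, because the tip broadens narrow objects.
6. We will calculate the mean particle height for each sample, decode the files, and subtract the matched control from the treated value for each incubation.
7. We will report the mean of the three differences with a 95% confidence interval, calculated as the mean ± 4.30 × s/√3, where s is their standard deviation. The incubations are the independent replicates.

Phase images will serve only as supporting information, since both adhesion and stiffness affect them. The report will show the full height distributions and state the support, buffer, probe and imaging settings.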